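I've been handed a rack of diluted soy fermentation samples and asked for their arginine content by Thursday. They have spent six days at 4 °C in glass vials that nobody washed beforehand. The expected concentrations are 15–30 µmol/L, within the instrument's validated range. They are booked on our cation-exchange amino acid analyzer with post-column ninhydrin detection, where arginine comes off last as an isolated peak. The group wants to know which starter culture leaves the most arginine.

Dilute arginine, unwashed glass, and nearly a week in the fridge make me pause. That combination causes trouble in anion-exchange work with pulsed amperometric detection. There, arginine barely stays on the column, and a peak from the glass gets counted with it. The extra signal builds up with storage, so I would want polypropylene vials and aged water blanks before believing the numbers.

But I am using cation exchange, which holds arginine strongly. It comes out last and on its own, far from anything at the front of the chromatogram. The overlap responsible for that error is missing, so I have no reason to remake the samples or wait a week for a container test.

I'll run the rack as it stands, with our normal standards, reagent blank, and spiked control. Then I'll integrate the arginine peak, read its concentration from the calibration, and multiply by each dilution factor. Provided the routine controls pass, I can compare the starters across replicate fermentations and send the results on Thursday with nothing subtracted for the vials.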